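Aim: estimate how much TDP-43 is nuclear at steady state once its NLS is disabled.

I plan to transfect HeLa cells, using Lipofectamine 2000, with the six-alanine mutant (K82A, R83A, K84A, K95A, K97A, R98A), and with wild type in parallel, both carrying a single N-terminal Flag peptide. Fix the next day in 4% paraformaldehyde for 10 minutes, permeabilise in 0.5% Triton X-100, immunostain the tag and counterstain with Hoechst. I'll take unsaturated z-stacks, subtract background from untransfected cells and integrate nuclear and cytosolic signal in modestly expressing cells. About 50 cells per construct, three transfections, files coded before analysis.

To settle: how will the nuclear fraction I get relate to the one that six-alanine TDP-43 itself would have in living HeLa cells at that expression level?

The measured fraction should be a good estimate of the mutant's own nuclear fraction in living cells at that expression level.

Could Flag import or retain it? That would require the tag to act as an NLS or bind something nuclear. DYKDDDDK is short and acidic, with no basic cluster to replace the one removed. It adds only about 1 kDa to a 43 kDa protein, too little to alter passage through the pores appreciably. The tag should not change the answer.

Paraformaldehyde crosslinks the protein before Triton is added, which should largely preserve its distribution. Unsaturated, background-subtracted stacks integrated over each whole compartment give the relevant amounts, and choosing modest expressers limits aggregation.

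I expect wild type to be mostly nuclear and the mutant to shift towards the cytosol while keeping a real nuclear pool, since passive entry, nuclear RNA binding and association with endogenous TDP-43 remain possible. I'll report nuclear signal divided by nuclear plus cytosolic signal for each cell, then the mean and spread across the three transfections.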